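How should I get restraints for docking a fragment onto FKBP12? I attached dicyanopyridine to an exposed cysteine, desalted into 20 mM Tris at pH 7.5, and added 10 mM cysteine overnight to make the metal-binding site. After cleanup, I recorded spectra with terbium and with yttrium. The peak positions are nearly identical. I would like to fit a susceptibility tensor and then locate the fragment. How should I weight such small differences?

Hold off on fitting, because your metal site probably never formed. Both nitriles must condense with cysteine. At 10 mM, expect neither to react overnight without salt, and only one with salt.

Incubate metal-free conjugate at 50 µM with **0.5 M cysteine and 300 mM NaCl** in 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. Salt's benefit may vary between proteins, so confirm a 208 Da gain over the conjugate before desalting. Then record fresh spectra for your tensor and docking.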